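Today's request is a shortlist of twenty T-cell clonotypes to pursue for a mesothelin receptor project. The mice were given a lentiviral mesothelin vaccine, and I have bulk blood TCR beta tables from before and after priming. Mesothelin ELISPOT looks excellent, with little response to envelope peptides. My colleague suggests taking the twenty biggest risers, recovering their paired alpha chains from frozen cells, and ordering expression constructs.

Before we spend money, I need a reason to believe those risers recognize mesothelin. The vector preparation alone can drive enough expansion to narrow a repertoire about as much as the vaccine does. A quiet envelope ELISPOT leaves other particle proteins and producer-cell material untested, so this list could include many irrelevant receptors.

I will ask for before-and-after sequencing of mice given empty vector, with production, dose, route and timing matched, and bring all samples to one depth. Overall diversity may look alike. I will concentrate on whether clones above 1% occupy more of the vaccinated repertoires, and which V/J biases recur only there. Those clues have limited backing, so they must stand out from our own mouse-to-mouse spread.

Simply deleting sequences found in controls will not be enough, because even inbred mice mostly expand different clones. Nor does a favored segment prove specificity. I will sequence cells sorted with mesothelin peptide–MHC multimers and order from the candidates confirmed there. If new control mice are impractical, I can go straight to that sort.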